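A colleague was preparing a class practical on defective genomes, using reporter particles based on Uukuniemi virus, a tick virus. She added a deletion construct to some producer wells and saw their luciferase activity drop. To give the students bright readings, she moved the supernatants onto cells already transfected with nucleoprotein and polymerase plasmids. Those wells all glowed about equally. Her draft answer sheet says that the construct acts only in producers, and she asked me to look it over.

The answer sheet goes further than this plate allows. Deletion genomes are thought to compete for scarce replication proteins, and she gave the recipients an extra supply. Such cells can reach a similar brightness even when they receive less reporter genome. This is known from a Tacaribe virus system under a narrow set of conditions, so she needs to check her own.

I recommended repeating the transfer with plasmid-free recipients as the deciding condition, using nanoluciferase if she needs more light. Half of each supernatant should go onto those cells and half onto her supplemented ones. For each kind of recipient, she should calculate signal with the construct divided by signal without it. If only the plasmid-free cells give a value well under one, inhibition does carry over and the helpers concealed it.

The plasmid-free control must also read well above supernatant from producers lacking polymerase, and it must dim on dilution. Some systems give no usable signal without helpers. If hers is one, she should titrate them, allowing for well area, and confirm that dilution still lowers the reading.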